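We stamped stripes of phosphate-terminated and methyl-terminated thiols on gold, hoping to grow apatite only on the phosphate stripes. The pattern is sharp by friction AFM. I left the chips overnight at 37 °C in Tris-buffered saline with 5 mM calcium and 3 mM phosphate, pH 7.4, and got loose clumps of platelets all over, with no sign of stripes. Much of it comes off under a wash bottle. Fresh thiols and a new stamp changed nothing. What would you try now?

I would lower the supersaturation and turn the chips face down. At 5 mM calcium and 3 mM phosphate, pH 7.4 and 37 °C, mineral readily forms in solution and settles everywhere. Loose clumps that wash off fit that explanation, and your AFM results give little reason to blame the stamping.

1. Start with 2.5 mM calcium and 1 mM phosphate in the same buffered saline, or use ordinary simulated body fluid. Make separate, filtered calcium and phosphate solutions and combine them with stirring just before use. Set the pH at 37 °C, since Tris falls about 0.3 units on warming from room temperature.
2. Screen without chips first. Try 1.5, 2, 2.5 and 3 mM calcium at a calcium to phosphate ratio of 2.5 overnight, and choose the strongest that shows no haze, sediment or pH drop. A laser pointer helps reveal early particles. Include your old recipe, where precipitation would confirm the diagnosis.
3. Hold the chips face down or vertically in new, capped plastic tubes with 10 to 20 mL each, and change the solution daily.
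4. Remove chips at about 6 hours and 1, 3 and 7 days, because selective growth is slower and can eventually bridge the stripes. Rinse in water before drying to avoid salt crystals.
5. Include unpatterned phosphate and methyl chips in every run.

Those controls tell you what to change next. If both mineralize, lower the concentration further. If neither does, try a 10 mM calcium chloride presoak for an hour, rinse, and use 1.5× simulated body fluid. If they differ but the pattern fails, suspect mixing of the thiols during backfilling, and print the methyl thiol first with only a short phosphate backfill. Should growth remain stubborn, try a few alternating calcium and phosphate dips with thorough rinses between them.

Before discarding the old chips, sonicate one briefly and examine it by SEM or AFM. There may be adherent stripes beneath the debris.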